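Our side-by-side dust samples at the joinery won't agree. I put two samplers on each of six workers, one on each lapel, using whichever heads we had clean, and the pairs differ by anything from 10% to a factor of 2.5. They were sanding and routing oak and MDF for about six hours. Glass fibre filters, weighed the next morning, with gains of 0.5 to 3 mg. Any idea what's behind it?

My best bet is the mixture of heads. Sanding and routing produce coarse dust, which different inlets collect very differently. A closed-face cassette can read half or less of an IOM result, and a cyclone excludes coarse dust by design. First, list each pair by head type, lapel and the worker's handedness, and see what the higher result follows.

The likely causes, in order, are:

1. The heads differ. If one design consistently reads higher, this is your answer. Standardise on IOM heads at 2 L/min and weigh the cassette and filter together, since wall deposits are part of the sample.

2. The lapels really see different dust. Differences of 20 to 30% are ordinary, and a factor of two can occur close to a tool. Suspect this if matched heads read higher on the tool side, and use that side for routine sampling.

3. Chips are being thrown into the inlet. Look for visible fragments, especially in the router operators' samples. Flag these results rather than picking the chips out. A Button sampler at 4 L/min helps if it keeps happening.

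4. Dust or air is being lost. Loose dust falls off heavily loaded filters, and mismatched parts leak. Transport samples upright, leak test each head, and check that flows before and after agree within 5%.

Weighing is unlikely to explain a factor of 2.5 at those gains, though glass fibre can shed at the edges. Take three field blanks and condition everything overnight before both weighings, or longer with plastic cassettes.

Next time, give everyone two IOMs, with three workers wearing both on one lapel and three wearing one on each side, then swap the next day. If only the opposite lapels disagree, the difference is positional. If adjacent heads still disagree, look at chips, leaks and handling.

For now, report only the results from inhalable heads run at their correct flow, without averaging across designs.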